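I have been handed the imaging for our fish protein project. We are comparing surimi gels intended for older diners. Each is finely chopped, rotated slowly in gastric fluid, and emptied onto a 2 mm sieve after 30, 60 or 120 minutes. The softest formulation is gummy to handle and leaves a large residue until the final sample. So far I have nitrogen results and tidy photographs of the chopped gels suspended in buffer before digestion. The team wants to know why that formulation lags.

I should photograph the digests exactly as they leave the tube, before adding anything. Gummy pieces can bind into lumps that slow rotation never breaks, and the sieve will stop a lump however fine its contents. Our buffer photographs describe only the starting fragments, so they would predict too much passage.

I need an extra tube at every sampling time. I will ease its contents into a broad dish, take the picture at once, and tip the dish slightly to learn which neighbours are attached. Automatic splitting must be disabled. Each lump gets one diameter, 2√(area/π), and I will total the percentage of area belonging to objects over 2 mm.

Afterwards I can dilute that same dish, separate the pieces and measure again. A fall in size beyond replicate variation, and beyond that of a nonsticky gel, would suggest adhesion.

The late clearance might simply be lumps coming apart, so I will also measure free amino groups before crediting proteolysis. Since this photographic comparison is unproven, I will try one formulation first.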